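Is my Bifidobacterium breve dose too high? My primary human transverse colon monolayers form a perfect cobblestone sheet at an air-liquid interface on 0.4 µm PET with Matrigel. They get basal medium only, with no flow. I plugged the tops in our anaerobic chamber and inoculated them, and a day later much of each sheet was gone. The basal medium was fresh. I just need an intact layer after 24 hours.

Suspect the membrane first. That insert works aerobically, but sheets on it can develop holes at an anaerobic interface even without inoculation, and friendly bacteria make things much worse. Lowering the dose leaves that weakness in place.

You want a dried collagen film, about 5 µm thick, bonded to 8 µm PET. Don't just buy larger pores, because your cells won't close the sheet.

Activate the PET with plasma for 5 minutes, then with 5% aminopropyltriethoxysilane in water for an hour. Wash, treat with 1% glutaraldehyde for half an hour, and air-dry. Pipette 200 µL of neutralized rat-tail collagen I at 1 mg/mL into a 12 mm mold on top. After half an hour at 37 °C, lift the mold and dry at 40 °C for five hours or longer. Rinse, attach to an oxygen-impermeable insert, disinfect, and finish with 1% Matrigel.

This has had little independent testing, so compare whole-membrane coverage on old and new inserts, including uninoculated ones. Keep your 24-hour endpoint, as death tends to climb on day two.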